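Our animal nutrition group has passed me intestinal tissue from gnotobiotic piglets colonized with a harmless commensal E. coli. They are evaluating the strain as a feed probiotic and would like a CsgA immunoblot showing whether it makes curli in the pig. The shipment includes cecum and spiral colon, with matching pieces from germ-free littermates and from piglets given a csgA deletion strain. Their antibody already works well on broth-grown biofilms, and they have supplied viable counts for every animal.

Success with biofilms tells me little about extraction from gut wall. Cultured curli generally falls apart after one pass through formic acid, whereas curli in tissue can stay polymerized and lodge in the loading well. I could see no monomer in a piglet that has plenty. I'm therefore budgeting for three passes and putting the wells on the membrane.

That choice rests on sparse evidence from Salmonella in mice, and it is untested for E. coli in pigs. My first job is to divide one well-colonized sample equally and compare zero, one and three passes. I want to see staining move out of the well and into bands.

For each preparation, I need 50 mg of tissue ground in liquid nitrogen, and I'll sample both cecum and colon. I boil the powder in SDS sample buffer (500 µL, 10 minutes), centrifuge it (25,000 × g, 5 minutes), and rinse the pellet twice with water (500 µL each).

One pass means dispersing the solids in 90% formic acid (500 µL, in the fume hood), freezing acid and solids together (−80°C, 1 hour), and lyophilizing (24 hours). The second and third passes each begin with fresh acid on the dried material. I must confirm that our freeze-dryer can handle the vapor.

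Afterward I add 1× SDS sample buffer (50 µL), centrifuge again (25,000 × g, 2 minutes), and load the supernatant (20 µL) right away, skipping the boil. The gel is 12% with a 5% stacker, and it goes into the transfer intact. Acid-treated purified curli will mark the monomer, around 15–17 kDa, and the dimer, though it cannot certify that my tissue samples dissolved.

The germ-free and deletion-strain tissues get identical handling, so I can tell whether pig debris binds antibody in the well. Specific signal found only there earns additional passes. I'll examine several piglets and report any negatives alongside their viable counts.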